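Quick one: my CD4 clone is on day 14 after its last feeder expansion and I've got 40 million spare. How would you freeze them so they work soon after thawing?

Freeze them now, in single-use aliquots. Day 14 is usually a good time, provided they have rounded up and growth is slowing, because rested cells respond well with little background. If they're still large and blasting, give them another two or three days.

1. Feed them with their usual IL-2 medium the day before, and check that viability is around 90% or better.
2. Spin at 300 g for 8 minutes and resuspend in cold 90% FCS with 10% DMSO. I'd make eight 1 ml vials of 5 million, or more vials of 2 million for small assays.
3. Move them to -80°C within about ten minutes, in a container that cools at 1°C per minute. Transfer to liquid nitrogen in one to three days, since they deteriorate with prolonged storage at -80°C.
4. Thaw at 37°C until a sliver of ice remains, dilute gradually into 10 ml of warm medium, and spin out the DMSO. DNase helps if they clump.
5. Rest them overnight at 1 to 2 million per ml in their usual medium with 10 to 20 IU/ml IL-2. Higher doses can raise background.
6. Wash out the IL-2 and count just before plating. Plan on recovering about 50 to 70%, as some die overnight.

If the clone grows in human serum and you want to avoid FCS, use human AB serum with 10% DMSO. CryoStor CS10 is a good alternative when you want a defined medium. For same-day assays, a rest of two to four hours often suffices for strong peptide responses, but overnight is safer for weak or endogenously processed antigen.

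Keep some cells in culture and test one vial against them next week with a peptide titration, which will reveal any loss of sensitivity. If the thawed cells lag, extend the rest to two or three days. Reserve two vials for future expansions, too.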